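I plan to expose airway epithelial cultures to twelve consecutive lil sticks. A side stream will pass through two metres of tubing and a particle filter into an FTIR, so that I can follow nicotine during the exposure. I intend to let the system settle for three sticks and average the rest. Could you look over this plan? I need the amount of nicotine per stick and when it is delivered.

Keep those three sticks, and rehearse without cells. With IQOS on an FTIR, nicotine initially peaks alongside the volatile gases and then falls further behind with successive sticks, probably through deposition and re-evaporation in the sampling path. Should lil behave similarly, you would be averaging your most delayed readings.

1. Start with clean tubing and a new filter, and run all twelve sticks.
2. Record how far nicotine trails a volatile gas for each stick.
3. Integrate each nicotine signal through its tail, since a shorter peak can still contain the same amount.
4. Clean the tubing, change the filter and see whether a thirteenth stick resembles the first.

If lag and yield stay level, use every stick. If they move, try switching to a clean sampling line and filter every three or four sticks. That is practical, but it may not improve accuracy, so compare the yields with pads collected directly at the mouthpiece. A delay in the side stream also need not mean late delivery to the cells.

Book the rehearsal before you seed the cultures.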